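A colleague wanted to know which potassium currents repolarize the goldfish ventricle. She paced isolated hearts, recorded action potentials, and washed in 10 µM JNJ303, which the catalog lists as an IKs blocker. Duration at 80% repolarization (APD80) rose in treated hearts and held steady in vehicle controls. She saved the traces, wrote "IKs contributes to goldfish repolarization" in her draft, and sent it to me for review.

Her sentence assumes that the catalog label holds in fish. In adult zebrafish, this dose lengthens APD80 by roughly a sixth while barely blocking the IKs channel, Kv7.1/KCNE1, so the effect there is probably off-target. Goldfish may differ, but APD80 cannot tell her.

I asked her first to subtract APD25, the duration at 25% repolarization, from APD80 for each heart, before and after treatment. IKs block should lengthen this late interval beyond any control drift and lower APD25/APD80. An early delay with an unchanged late interval suggests another target.

Next, she should block IKr with 10 µM E4031 for 30 minutes, confirm a stable baseline, and add JNJ303 with E4031 still present. Repolarization then depends more on IKs, so a true IKs effect should grow. In zebrafish, JNJ303 detectably meets neither the late-interval test nor this one.

She can credit IKs if both tests agree with voltage clamp of goldfish Kv7.1, expressed with and without KCNE1. Meanwhile, her draft should read, "JNJ303 prolonged APD80, but this effect cannot be assigned to IKs."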